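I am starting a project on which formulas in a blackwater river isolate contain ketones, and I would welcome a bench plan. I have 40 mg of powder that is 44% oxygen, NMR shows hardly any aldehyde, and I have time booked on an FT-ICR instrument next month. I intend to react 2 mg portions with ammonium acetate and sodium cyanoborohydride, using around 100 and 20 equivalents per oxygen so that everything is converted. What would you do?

I would start ten times lower. Labeling can decline beyond an intermediate dose, so your excess could make a ketone-rich isolate look poor. The reason is unknown and the optimum may vary, so bracket it.

Each portion contains 2 × 0.44 / 16 = 0.055 mmol of oxygen. Dissolve it in 1 mL of dry methanol under argon, add 0.55 mmol of ammonium acetate, and add 0.11 mmol of cyanoborohydride half an hour later. Run duplicates of this, a fivefold lower dose, a fivefold higher dose and a reagent-free control.

Stir for 48 hours at room temperature, evaporate, redissolve at pH 2 in a hood to contain hydrogen cyanide, and extract. Continue with whichever dose tops both extracted nitrogen and nitrogen-containing signal.

Look for shifts of 1.0316 Da per ketone, up to three. Require product-to-precursor ratios to exceed the controls' by a factor that keeps control-only detections below 1% of treated detections.

Expect partial conversion and report a lower bound. To convert more, wait a week at the same dose, though you will lose more carbon.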